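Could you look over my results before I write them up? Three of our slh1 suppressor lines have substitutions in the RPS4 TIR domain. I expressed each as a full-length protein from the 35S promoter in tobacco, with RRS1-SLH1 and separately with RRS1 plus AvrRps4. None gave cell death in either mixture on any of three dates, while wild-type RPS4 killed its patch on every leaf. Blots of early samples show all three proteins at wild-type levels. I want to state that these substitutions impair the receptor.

You can state that on the data you have.

The result that needs more work in this assay is a TIR mutant that still kills the leaf. An overexpressed receptor pair can conceal a signaling defect, so such a mutant should also be tested as an isolated, autoactive TIR fragment before anyone calls it harmless. All three of yours have already failed as full-length proteins, so the pair has concealed nothing. Reproducible loss of death in either format is enough when accumulation is normal, and no fragment result would reverse your call.

I would finish the work as follows.

1. Show a representative leaf for each mixture, with the mutants and the wild-type control together.

2. Tabulate dead patches out of total patches for each construct and date.

3. Present the blots with a loading control, since they exclude poor accumulation as the explanation.

4. Describe the substitutions as abolishing RPS4-dependent cell death in tobacco under both modes of activation.

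You need no further constructs for this claim.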